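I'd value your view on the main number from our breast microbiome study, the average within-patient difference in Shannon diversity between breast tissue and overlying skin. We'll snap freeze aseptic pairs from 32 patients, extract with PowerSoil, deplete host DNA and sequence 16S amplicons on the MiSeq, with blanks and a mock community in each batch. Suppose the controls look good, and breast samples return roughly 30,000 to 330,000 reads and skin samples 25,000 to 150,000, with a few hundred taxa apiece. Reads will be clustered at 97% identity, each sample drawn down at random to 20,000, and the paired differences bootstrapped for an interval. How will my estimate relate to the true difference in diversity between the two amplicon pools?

Your estimate should sit very close to the true average difference in Shannon diversity between the amplicon pools, defined at 97% identity, and the bootstrap interval should fairly describe its uncertainty.

My first thought was about depth, since the breast libraries run up to roughly twice as large, and deeper sequencing finds more rare taxa. For that to favour breast tissue, though, the extra reads would have to enter the calculation. You draw every sample down to 20,000, and a random 20,000 out of 330,000 behaves essentially like a random 20,000 out of 25,000. Even your smallest library clears that threshold, so you lose no pairs.

Is 20,000 enough, then? Shannon diversity weights taxa by abundance, so those rare enough to be missed contribute very little. A finite sample does underestimate it slightly, by roughly the number of taxa divided by twice the number of reads. With 300 taxa, that is 300/40,000, or about 0.008 in natural log units. Both tissues have a few hundred taxa and are pushed in the same direction, so most of that cancels on subtraction. The random draw adds noise of roughly 0.01 per sample, which shrinks further when averaged over 32 pairs.

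Differences between patients will probably be tenths of a unit, so they will set the width of your interval. Resample the 32 paired differences as planned, and report their mean with that interval.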